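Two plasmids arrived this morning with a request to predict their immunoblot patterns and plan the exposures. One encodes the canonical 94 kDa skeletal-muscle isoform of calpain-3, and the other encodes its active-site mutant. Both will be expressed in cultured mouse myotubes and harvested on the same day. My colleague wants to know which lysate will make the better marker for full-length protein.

The mutant should make the better marker. I would hesitate if this were a splice variant or an unfamiliar cell type, because an active-site mutation removes only self-cleavage. Where autolysis is slow and other proteases do much of the cutting, the two lanes can look alike.

Here, though, I have the canonical muscle isoform in muscle cells. Rapid autolysis is known to dominate its breakdown in such preparations, and inactive mutants are an established way to obtain it intact. The cleavage being removed is the one that matters, so the usual prediction applies.

I will draw a weaker 94 kDa band with prominent fragments for the wild type, and a strong, largely intact 94 kDa band for the mutant. I will load equal total protein and include the usual empty-vector lane to show the myotubes' own calpain-3. A short exposure should keep the mutant band from saturating, and a longer one should reveal the remaining full-length wild type. I will tell my colleague to set aside mutant lysate.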